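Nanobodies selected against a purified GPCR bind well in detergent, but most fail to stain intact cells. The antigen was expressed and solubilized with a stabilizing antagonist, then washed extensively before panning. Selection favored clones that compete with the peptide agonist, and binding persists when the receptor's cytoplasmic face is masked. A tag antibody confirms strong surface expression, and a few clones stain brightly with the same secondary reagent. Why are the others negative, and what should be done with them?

My best bet is that they bind the extracellular face, but on cells need the antagonist present. A nanobody reaching into the pocket can contact both receptor and drug, and bind too weakly without the drug. Why they bind washed receptor is uncertain: antagonist may have stayed bound throughout panning, or the empty receptor may adopt different conformations in detergent and membranes. Agonist competition and binding with the cytoplasmic face masked both argue against intracellular epitopes, while the tag and bright clones clear expression and the secondary.

Keep the clones and restain with the exact same antagonist, since changing one functional group can abolish binding. Preincubate cells for 30 minutes at 4 °C at a saturating concentration, typically 10 µM, then add an equal volume of nanobody to reach 250 nM for an hour. Keep the antagonist saturating, typically 5 µM, through every stain, wash and acquisition. Include vehicle, receptor-negative cells with antagonist, and a bright clone. Rescue on receptor-positive cells alone is the answer. Confirm it by titrating with and without ligand, and against receptor purified without ever seeing that ligand, if it is stable enough. Also try an agonist and at least two chemically different antagonists, since a clone may need a ligand it was never selected with. Rescue by several antagonists suggests conformational selectivity, whereas rescue by only one suggests ligand contact or a ligand-specific state.

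For clones that stay negative, the next possibility is fast dissociation, hidden by avidity in the original assay. Titrate to about 1 µM, wash quickly in the cold, and try an Fc fusion. After that, consider an epitope exposed only in detergent or covered by glycans on cells, particularly if the antigen came from insect cells or was deglycosylated. Loss of binding in nanodiscs supports the former, and rescue on GnTI-deficient cells supports the latter.

Antagonist-dependent clones can be valuable as structural chaperones, occupancy sensors or allosteric modulators, so test their effects on signalling and ligand dissociation with the partner antagonist present. If you need binders to the unliganded receptor, advance the bright clones and repan the earlier pool on untreated cells for one or two rounds, depleting on parental cells first.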